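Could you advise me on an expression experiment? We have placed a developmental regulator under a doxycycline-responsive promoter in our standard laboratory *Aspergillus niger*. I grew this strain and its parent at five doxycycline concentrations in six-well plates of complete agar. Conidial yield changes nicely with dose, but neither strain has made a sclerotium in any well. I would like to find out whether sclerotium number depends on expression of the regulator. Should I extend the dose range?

Change the plates first. Your parent makes essentially no sclerotia on that agar, so no dose can reveal a reduction. Repeat the series on 9 cm plates of malt extract agar with 1% (v/v) Triton X-100, which induces them abundantly. Triton fails in complete or minimal medium, so you must replace the base. Spread 25–100 conidia per plate, grow for six days at 30°C and count sclerotia per well-separated colony. Include the parent at every dose to check that induction tolerates doxycycline, and confirm adequate growth before interpreting any zero.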